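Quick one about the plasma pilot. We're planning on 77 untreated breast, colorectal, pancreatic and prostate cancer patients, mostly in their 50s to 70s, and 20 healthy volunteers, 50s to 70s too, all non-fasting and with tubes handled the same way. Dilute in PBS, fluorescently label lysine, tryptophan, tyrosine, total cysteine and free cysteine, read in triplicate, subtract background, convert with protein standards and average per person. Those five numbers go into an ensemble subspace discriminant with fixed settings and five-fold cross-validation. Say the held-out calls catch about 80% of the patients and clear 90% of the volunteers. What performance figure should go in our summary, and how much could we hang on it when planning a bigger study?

With only 20 volunteers, each one moves specificity by five points. Age can shift plasma proteins, but both groups span the same decades, so it's an implausible source of this separation. Fixed settings and one averaged record per person also make the cross-validation fair.

I'd report cross-validated sensitivity of 80% (roughly 70–88% at 95% confidence) and specificity of 90% (roughly 70–97%), giving a balanced accuracy of 85%. Raw accuracy, about 82%, is less informative because calling everyone a patient scores 79%.

That's a real signal distinguishing these patients from healthy people, and it justifies a bigger study. Size it assuming both figures could be nearer 70%, and recruit many more controls.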